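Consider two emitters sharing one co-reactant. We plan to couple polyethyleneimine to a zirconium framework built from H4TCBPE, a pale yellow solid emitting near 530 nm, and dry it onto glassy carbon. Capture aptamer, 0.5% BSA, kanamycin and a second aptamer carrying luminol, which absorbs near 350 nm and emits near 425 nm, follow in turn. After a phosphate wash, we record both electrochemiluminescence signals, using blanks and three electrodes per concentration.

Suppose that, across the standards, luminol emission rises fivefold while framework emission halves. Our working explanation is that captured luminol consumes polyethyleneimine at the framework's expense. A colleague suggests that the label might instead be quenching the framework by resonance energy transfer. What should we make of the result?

I'll start with which way energy could travel. To quench the framework by resonance transfer, luminol must absorb where the framework emits. Absorption near 350 nm offers essentially no overlap with emission near 530 nm, and halving the signal would require efficient transfer from much of the film. That is not credible. The reverse is possible, since a pale yellow solid may absorb some 425 nm light, but that would dim luminol and, if anything, brighten the framework.

If our explanation proved wrong despite clean blanks and tight replicates, where would I look? I would look at the second aptamer, because every luminol arrives attached to DNA. That DNA could hinder transport or tie up polyethyleneimine amines, and kanamycin-free blanks would miss this because they never form the sandwich. It may contribute, but it would have to halve the output of a surface already carrying capture DNA and albumin. I think that is less likely to explain everything than a reactive label drawing on the same local co-reactant, although the opposing trends alone cannot apportion the two. Nor need the changes match in size, since the emitters have different light yields.

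I would therefore keep co-reactant competition as the working explanation and reject resonance quenching of the framework by luminol. The roughly tenfold change in ratio is usable for calibration. Before calling the mechanism established, I would run the top standard with unlabelled second aptamer, expecting much less framework dimming if luminol is responsible.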